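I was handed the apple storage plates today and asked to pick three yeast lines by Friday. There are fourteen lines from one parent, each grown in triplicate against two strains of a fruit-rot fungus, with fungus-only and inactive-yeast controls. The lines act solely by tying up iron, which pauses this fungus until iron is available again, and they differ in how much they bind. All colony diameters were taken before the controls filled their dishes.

Can I trust diameter here? It would mislead me if some candidates killed while others only stalled the fungus, and then I would need to replate the mycelium and compare regrowth. These lines all work by the same reversible iron shortage, though, so there are no hidden killers to find. Strength of suppression is what separates them. I'll calculate 100 × (C − T)/C from the diameters alone (C) and paired (T), check that replicates agree, and take the three lines that most clearly beat the inactive yeast against both strains.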